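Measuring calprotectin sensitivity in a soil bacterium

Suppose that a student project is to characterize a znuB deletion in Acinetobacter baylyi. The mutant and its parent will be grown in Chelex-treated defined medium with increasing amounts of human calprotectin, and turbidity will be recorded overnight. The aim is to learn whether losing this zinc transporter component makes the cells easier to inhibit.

Leaving both manganese and zinc scarce can mask such a defect. In Chelex-treated RPMI, Acinetobacter baumannii ATCC 17978 and its ΔznuB mutant both grow poorly, whereas supplying manganese reveals the mutant's greater calprotectin sensitivity. Findings vary among laboratories, and the recipe is unproven in A. baylyi. Check, therefore, that manganese separates your strains and zinc reunites them, using wells with neither metal, each alone at 25 µM, and both. Normalize to the same strain and medium without calprotectin. Start the main series with 25 µM manganese and no added zinc.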